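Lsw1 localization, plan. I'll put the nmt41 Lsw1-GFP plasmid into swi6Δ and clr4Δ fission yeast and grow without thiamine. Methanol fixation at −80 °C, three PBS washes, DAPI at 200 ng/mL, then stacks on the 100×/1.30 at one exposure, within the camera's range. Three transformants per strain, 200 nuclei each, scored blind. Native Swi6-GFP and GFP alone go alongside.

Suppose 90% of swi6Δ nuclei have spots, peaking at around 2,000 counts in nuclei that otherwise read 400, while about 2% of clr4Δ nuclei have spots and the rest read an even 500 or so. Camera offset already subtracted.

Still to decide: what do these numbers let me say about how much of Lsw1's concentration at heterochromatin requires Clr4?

Let's start with what a spot adds. In swi6Δ it peaks at 2,000 on a background of 400, so the local excess is about 1,600 counts. Could overexpressed, unbound protein hide that in clr4Δ? The background there is only 500, so an intact spot would read about 2,100, and one retaining a quarter of its signal would read 900. Both would be obvious. Masking would need a diffuse signal many times brighter, and the small rise we see fits protein being released from the spots.

How faint a spot could we miss? As a rough estimate, we should notice an excess of 100 to 200 counts, around a tenth of the original. Could clr4Δ simply make too little fusion protein? Its nuclei are about as bright overall, so we can drop that too.

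We can therefore say that nearly all of Lsw1's visible concentration at heterochromatin requires Clr4. Spotted nuclei fall from 90% to 2%, and any remaining enrichment in a typical nucleus is probably no more than about a tenth of that in swi6Δ. Spots evidently form without Swi6. We should state that our reference is swi6Δ, and that weak or dispersed chromatin binding could remain.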